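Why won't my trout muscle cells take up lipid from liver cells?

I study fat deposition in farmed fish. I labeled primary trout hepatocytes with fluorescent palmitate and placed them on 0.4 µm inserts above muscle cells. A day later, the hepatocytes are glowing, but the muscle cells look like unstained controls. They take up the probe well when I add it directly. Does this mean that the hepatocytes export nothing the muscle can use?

Put unfiltered medium from the hepatocytes straight onto the muscle cells. Albumin and small vesicles fit through your insert, but larger vesicles or shed lipid droplets may stay above it, so dark recipients cannot rule out export.

Wash the labeled hepatocytes, save the last wash as a carryover control, and leave them in dye-free medium for about a day. Clear the medium at just 300 × g for five minutes, retaining any fat on top, and inspect it for stray cells. Use it fresh, at roughly 500 µL per well in a 24-well plate. Repeat your inserts beside it with matched cell ratios, and take confocal stacks at 6 and 24 hours, or later if signal is still rising.

Also test some of that medium after 0.4 µm filtration. With background subtracted, 1 − (filtered signal / unfiltered signal) estimates the share lost. Filter albumin-bound probe alone to see whether the label simply sticks.

Uptake from unfiltered medium alone would suggest bulky carriers. The evidence for that explanation is limited, so examine the particles before claiming it for trout.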